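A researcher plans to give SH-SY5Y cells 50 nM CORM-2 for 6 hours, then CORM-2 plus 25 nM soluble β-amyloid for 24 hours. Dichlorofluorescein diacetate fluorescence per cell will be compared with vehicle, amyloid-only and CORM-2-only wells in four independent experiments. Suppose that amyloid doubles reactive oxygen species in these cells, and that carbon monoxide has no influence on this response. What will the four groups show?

With carbon monoxide assumed irrelevant, CORM-2 could alter the result only through its other chemistry. It is a ruthenium complex, and both it and its spent products can bind thiols and histidines or affect redox readouts. Such effects are mainly a concern at micromolar concentrations, however. A 50 nM dose supplies only 100 nM ruthenium, against millimolar cellular glutathione and a probe usually loaded at micromolar levels. That is too little for appreciable scavenging, quenching or toxicity, and induction of antioxidant defences during pretreatment is also unlikely.

Direct binding to amyloid deserves consideration, because ruthenium exceeds the 25 nM peptide about fourfold and β-amyloid contains metal-binding histidines. Yet the medium holds roughly a thousand times more free histidine than ruthenium, along with sulfur-containing amino acids and any serum protein. These competitors should capture most of the metal and leave the peptide largely unaffected.

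Relative to vehicle at 1, the expected fluorescence per cell is therefore about 1 for CORM-2 alone, about 2 for amyloid alone and about 2 for amyloid plus CORM-2. The two amyloid groups should be indistinguishable within experimental scatter, with no apparent protection.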